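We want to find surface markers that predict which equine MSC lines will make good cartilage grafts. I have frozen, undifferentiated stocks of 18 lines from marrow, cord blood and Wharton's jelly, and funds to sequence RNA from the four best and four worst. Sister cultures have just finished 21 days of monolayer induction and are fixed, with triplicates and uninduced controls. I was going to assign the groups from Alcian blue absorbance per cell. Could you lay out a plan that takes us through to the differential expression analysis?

Taking the extremes of absorbance per cell is customary, but it could put poor cartilage formers in your best group. Such lines can stain as strongly as good ones while keeping the blue inside their cells. Neither cell counts nor uninduced controls correct for cellular staining that arises during induction, and every marker you find will depend on those group labels. Build the groups from extracellular stain instead.

1. Stain at pH 1 and code the wells. Do not extract yet, since that destroys the evidence of where the dye was.
2. Photograph preset positions in each well at 10× and 20×, pairing brightfield with phase contrast to reveal cell boundaries.
3. Assign each field to one of four classes: unstained, intracellular, extracellular or mixed. Colour confined to cell bodies is intracellular, while colour running between and past them is matrix. Set thick clumps aside as unresolved unless their borders show matrix.
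4. Calculate each line's score as the fraction of induced fields with matrix minus the fraction of control fields with matrix. Mixed fields count as having matrix.
5. Draw the provisional best group from the highest reproducibly positive scores. Lines with only intracellular blue are candidates for the worst group, however dark they look. Regard scores within replicate scatter as tied.
6. Grow both groups in 3D for 28 days before paying for sequencing. Assess safranin O, type II collagen protein, type I collagen and mineralisation, and reassign or replace lines that contradict the screen. The score is unvalidated, and its ability to order lines within one tissue is unknown.
7. Tabulate the confirmed groups by tissue, and represent each source on both sides where possible. If the groups split entirely by source, your markers may simply identify the tissue.
8. Sequence the undifferentiated stocks in balanced batches and compare the groups, including tissue in the model where the design allows. Test candidate surface markers on lines you did not sequence.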